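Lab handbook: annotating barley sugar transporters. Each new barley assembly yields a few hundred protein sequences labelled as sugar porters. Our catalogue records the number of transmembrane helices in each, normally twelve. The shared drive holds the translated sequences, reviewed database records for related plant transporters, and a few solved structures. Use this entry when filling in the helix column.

1. Run several different topology predictors. A high benchmark score, use of profiles or a familiar fold guarantees little, because one weakness repeats across similar sequences.
2. Score each, using our pipeline, on well-characterized members of every large subfamily, because rankings can reverse between related sets.
3. Record curated counts, or a consensus weighting predictors by accuracy (0 to 1) and experimental topology by about 20, so that evidence outweighs shared mistakes.
4. Check the final counts against known transporters withheld from the consensus. This advice rests on mixed results from G protein-coupled receptors and may not hold for barley.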